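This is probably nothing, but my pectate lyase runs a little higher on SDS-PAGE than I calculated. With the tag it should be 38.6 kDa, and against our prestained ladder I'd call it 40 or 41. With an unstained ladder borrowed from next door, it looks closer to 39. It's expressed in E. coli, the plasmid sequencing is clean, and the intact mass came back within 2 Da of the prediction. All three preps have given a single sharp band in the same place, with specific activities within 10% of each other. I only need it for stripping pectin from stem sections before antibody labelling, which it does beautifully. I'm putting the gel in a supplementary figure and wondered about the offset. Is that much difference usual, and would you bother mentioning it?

Yes, that's entirely usual. SDS-PAGE sizes are only good to about 5 to 10%, and prestained markers are less accurate because the dye alters their migration, which fits your closer result with the unstained ladder. The intact mass settles the matter, so there's nothing more to check.

I wouldn't discuss the offset. Just label the marker bands, name the ladder and put something like this in the legend: "Purified tagged pectate lyase (predicted mass 38.6 kDa, confirmed to within 2 Da by intact mass spectrometry)." The gel is fine to use as it is.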